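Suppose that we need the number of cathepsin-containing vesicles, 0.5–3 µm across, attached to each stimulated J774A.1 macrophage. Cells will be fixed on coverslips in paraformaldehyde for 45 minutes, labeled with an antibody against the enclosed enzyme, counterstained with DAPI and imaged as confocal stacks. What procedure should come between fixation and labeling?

The familiar worry is counting nuclear debris from dying cells, but DAPI allows those bodies to be excluded. Less obviously, the specimen must be opened up without disturbing what clings to its outside. Agents that loosen one structure commonly loosen others, beginning with the frailest. In native electrophoresis, for example, the dye that charges ATP synthase can detach its head, making the enzyme seem unassembled. Here, detergent would part vesicle from cell and make secretion seem slight.

The tolerable dose has to be known, and it is tiny: 0.01% SDS with 0.004% Triton X-100 already detaches these vesicles. Incubate instead in PBS containing 0.0015% SDS and 0.0006% Triton for 8 minutes at room temperature. Wash once, without shaking or pipetting onto the cells, then block and label without detergent. Record the result as a minimum, because approximately half the vesicles may be gone by imaging.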